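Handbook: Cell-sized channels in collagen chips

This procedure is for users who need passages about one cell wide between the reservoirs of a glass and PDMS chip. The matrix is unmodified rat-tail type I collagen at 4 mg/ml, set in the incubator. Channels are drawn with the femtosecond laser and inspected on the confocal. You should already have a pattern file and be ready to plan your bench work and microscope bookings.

Cast the collagen about 24 hours before your laser booking. The laser opens each lumen with a cavitation bubble, and freshly set gel closes again when that bubble collapses, probably because its network is still weak.

1. Treat the chip with aminosilane, then glutaraldehyde, so the collagen stays attached.
2. Cast, thermally set, and keep the gel hydrated until the same time tomorrow. Looking solid does not make it ready.
3. Calibrate in equally aged gel at each depth, because deeper channels come out narrower. Start at 800 nm and 1.2–1.4 W with a 40×, 0.8 NA water objective, slowing the scan to raise the dose.
4. Write lumens near 8 µm, which favours single-file cells.
5. Let the gas clear before measuring by confocal reflectance. Bubbles can prop channels open for two hours.
6. Perfuse 0.5 µm fluorescent beads before seeding, since cells block them.

The wait has only qualitative support, and its minimum is unknown. Before shortening it or changing collagen, write identical channels at several gel ages and adopt the earliest that reliably passes beads.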